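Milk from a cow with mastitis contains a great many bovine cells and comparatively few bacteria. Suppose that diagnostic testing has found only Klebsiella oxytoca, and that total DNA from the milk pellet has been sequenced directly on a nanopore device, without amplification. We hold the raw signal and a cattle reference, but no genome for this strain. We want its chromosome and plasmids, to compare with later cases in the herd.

Ordinarily one assembles whatever does not map to cattle, but that pool is a sum:

unmapped = bacterial reads + missed bovine repeats + poor reads.

The extra terms can produce tangled contigs and spurious plasmids, so we need a property of the first term alone. Klebsiella methylates adenines using Dam, cattle do not, and unamplified molecules retain this mark, which is readable without a reference. Hence, call 6-methyladenine and count each unmapped read's confidently methylated (M) and unmethylated (U) Dam sites. Assemble reads with M + U ≥ 3 and M/(M + U) ≥ 0.5, tuning these provisional limits until almost no bovine-mapped reads qualify.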